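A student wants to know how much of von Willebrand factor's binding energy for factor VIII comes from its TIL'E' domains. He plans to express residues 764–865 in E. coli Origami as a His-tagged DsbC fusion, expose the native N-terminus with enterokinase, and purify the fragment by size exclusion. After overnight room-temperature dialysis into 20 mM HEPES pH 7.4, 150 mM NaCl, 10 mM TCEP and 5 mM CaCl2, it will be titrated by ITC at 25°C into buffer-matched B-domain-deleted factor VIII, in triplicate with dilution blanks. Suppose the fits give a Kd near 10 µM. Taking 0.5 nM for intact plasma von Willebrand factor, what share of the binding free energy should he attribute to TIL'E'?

Taken at face value, a Kd of 10 µM at 25°C corresponds to −6.8 kcal/mol and 0.5 nM to −12.7 kcal/mol, giving about 54%. That comparison requires the fragment to reach the calorimeter in its native fold.

TIL'E' is a small module with little hydrophobic core or regular secondary structure, held together by eight disulfides. It could pair its cysteines wrongly in bacteria, and size exclusion would not remove every misfolded monomer. However, Origami's oxidizing cytoplasm and the DsbC isomerase are well suited to this problem, so a largely folded preparation is plausible. An inactive minority would mainly distort the stoichiometry and shift the apparent Kd modestly, with a twofold error costing only 0.4 kcal/mol.

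The fragment then enters dialysis. TCEP at 10 mM diffuses into the bag and remains in large excess over its disulfides. At pH 7.4 and room temperature, it reduces exposed bridges within minutes and effectively irreversibly. Each opened bridge loosens the structure and exposes others, and the exposure lasts all night. Even a perfectly folded preparation is therefore likely to be extensively reduced by morning, losing the constrained TIL' surface that binds factor VIII. Factor VIII has disulfides of its own and may also suffer in the matched buffer. Dilution blanks and agreeing triplicates would reveal none of this, because every sample receives the same treatment.

He should not assign a share from these data. The 10 µM value most likely describes residual binding by reduced material, so 54% would probably understate the native contribution. He should repeat the ITC with fresh proteins in the same buffer without TCEP, confirming oxidation by intact mass or a free thiol assay and folding by NMR. Substantially tighter binding is expected. Even then, the ratio is only a comparison of standard free energies, since domain contributions are not strictly additive.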